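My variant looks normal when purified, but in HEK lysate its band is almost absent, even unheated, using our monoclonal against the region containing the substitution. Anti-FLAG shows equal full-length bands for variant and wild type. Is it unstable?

Probably not. The likeliest explanation is that your substitution disrupts the monoclonal's epitope. Equal full-length FLAG bands show that the variant is present at about the wild-type level, and the missing signal in unheated lysate fits a detection problem.

The quickest check is to blot equal amounts of purified variant and wild type, say 3, 10 and 30 ng, and probe duplicate blots with the monoclonal and anti-FLAG. If the purified proteins lack the tag, confirm the stock concentrations on a Coomassie gel.

- If the monoclonal also sees the purified variant poorly, you have confirmed epitope loss. Switch to anti-FLAG or an antibody against a distant region.
- If it sees both equally, consider a modification in HEK cells that masks the epitope, especially if your purified protein came from bacteria. Immunoprecipitate with FLAG and reprobe after phosphatase treatment, or PNGase F if the protein enters the secretory pathway and the change creates a glycosylation site. Mass spectrometry is the fallback, and it is worth resequencing the plasmid first.

Keep the loads low and exposures unsaturated, because overloading can hide a large difference in antibody affinity. An untransfected lysate lane will also confirm that the FLAG band is yours.

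Equal abundance doesn't exclude a modest stability difference, particularly with overexpression. To test that, heat both lysates side by side for 3 minutes across roughly 37 to 67°C, spin at 20,000 g for 20 minutes in the cold, and blot the supernatants with anti-FLAG. Normalize each to its own unheated sample. If you mean lifetime in cells, a cycloheximide chase read with FLAG is the better experiment.

Avoid using this monoclonal to quantify the variant in patient or knock-in cells, where a heterozygote could falsely appear to have half the normal protein.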